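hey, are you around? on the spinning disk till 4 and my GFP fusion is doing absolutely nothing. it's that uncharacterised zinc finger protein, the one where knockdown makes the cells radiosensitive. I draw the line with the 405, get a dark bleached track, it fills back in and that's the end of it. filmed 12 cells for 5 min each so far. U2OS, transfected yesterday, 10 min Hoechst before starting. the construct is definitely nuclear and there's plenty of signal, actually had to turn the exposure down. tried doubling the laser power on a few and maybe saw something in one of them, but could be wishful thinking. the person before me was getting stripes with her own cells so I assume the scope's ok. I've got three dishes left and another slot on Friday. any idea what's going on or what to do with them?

My first guess is too much protein, given that you turned the exposure down. Free GFP fusion can swamp a small recruited pool. Pick the dimmest cells you can image, turn the exposure back up and return to the original 405 power, since extra bleaching hides weak stripes.

You may also be making too little damage, as bleaching doesn't prove breaks. Ask the previous user for her settings and a spare dish. Mark your fields and fix the current dish (4% formaldehyde, 10 minutes) for γH2AX.

Use dish one for ten dim cells with her settings and about 10 µg/ml Hoechst 33342, imaging every 2 seconds for a minute, then every 15 seconds to 5 minutes. On dish two, stripe several fields and follow them for 30 to 60 minutes in case it arrives late. Use the third to repeat whatever works, or stripe it, extract for 3 minutes in cold CSK with 0.5% Triton and fix to reveal any bound protein.

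For Friday, transfect a fifth as much DNA, include a control such as mCherry-XRCC1, and try the tag at the other end if you have it. If the control stripes and yours still doesn't, it may affect radiosensitivity without gathering at breaks.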